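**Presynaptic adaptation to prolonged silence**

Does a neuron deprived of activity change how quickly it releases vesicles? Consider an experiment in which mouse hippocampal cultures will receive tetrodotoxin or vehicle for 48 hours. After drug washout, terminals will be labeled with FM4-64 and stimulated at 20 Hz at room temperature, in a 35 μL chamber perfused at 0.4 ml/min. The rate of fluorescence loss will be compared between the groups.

Fluorescence loss reports release only if the released dye is cleared promptly, and perfusion alone may not achieve this. In these conditions, FM4-64 destains faster when the saline contains Captisol, a β-cyclodextrin dye scavenger, and it then keeps pace with the more readily removed FM2-10. If clearance is limiting, a real effect of blockade could be blurred. The support for the speed-up is qualitative and findings vary among laboratories, so establish it locally before comparing treatments.

1. Load some coverslips with 15 μM FM4-64 and others with 100 μM FM2-10. Image each dye through its own filter set.
2. For half of each set, supply 1 mM Captisol during the wash and throughout destaining. Advasep-7, starting at 1 mM, is a workable substitute, but it is not known to be equivalent and must pass the same checks.
3. Run the remaining coverslips without scavenger. These reveal whether it is needed and whether it also affects FM2-10.
4. Interleave all four conditions at the frequency and temperature of the main experiment. The need for scavenger at lower frequencies, at body temperature or with faster flow remains unsettled.
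5. Subtract background and compare the fraction of dye lost per unit time.

Why should a scavenger hasten destaining? Probably because, without it, FM4-64 lingers on fused membrane or is taken back up with that membrane. Captisol might instead accelerate release itself. Agreement between the dyes would not expose that, but a change in the FM2-10 rate would raise the suspicion.

The outcome sets the protocol. Where FM2-10 remains faster despite scavenger, improve clearance before interpreting FM4-64 decay as exocytosis. Where both dyes speed up, measure release independently, for example with a pHluorin reporter. Where all four conditions coincide, omit the scavenger. Where it lifts FM4-64 to an unaltered FM2-10 rate, include it in every run for both silenced and control cultures.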